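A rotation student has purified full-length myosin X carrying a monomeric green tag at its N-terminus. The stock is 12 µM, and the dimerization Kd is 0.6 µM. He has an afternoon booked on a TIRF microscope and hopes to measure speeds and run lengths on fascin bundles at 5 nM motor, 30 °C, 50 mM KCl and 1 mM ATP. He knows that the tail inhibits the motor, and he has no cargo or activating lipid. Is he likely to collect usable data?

**Question 1. What fraction of chains will be dimeric when imaging starts?**

At equilibrium, free monomer is M = (Kd/4)(√(1 + 8C/Kd) − 1), where C is total chain concentration. The dimeric fraction, 1 − M/C, is about 85% in the stock and 1.6% at 5 nM.

It is tempting to answer 1.6%, but dimers take time to separate. Following dilution, f(t) ≈ 0.016 + 0.84 exp(−k_off·t). The chamber could therefore begin with up to about fifty times the equilibrium amount. The actual fraction depends on his loading delay and an off-rate he does not know.

**Question 2. Could an estimated off-rate, together with autoinhibition, justify cancelling the session?**

No, they could not. Calculating k_off = Kd × k_on requires this protein's on-rate, and a generic value could be wrong by orders of magnitude. Autoinhibition reduces activity, but single-molecule imaging needs only an active minority. Full-length myosin X loaded directly after dilution provides enough runs without cargo, lipid or an engineered zipper. Its dimer fraction and lifetime under these conditions are unmeasured, so slow dissociation remains a likely explanation that he should check.

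**Question 3. How should he spend the afternoon?**

He should leave the stock at 12 µM until the chamber is finished and the microscope is focused. Then he should dilute to 5 nM, start a timer and load at once, making a new dilution for each chamber. This order matters most.

Runs last around three seconds, so a few minutes at 5–10 frames per second is a sensible start. To resolve steps, he can lower ATP to about 2 µM.

To find his usable window, he should plot runs per actin length per minute against time since dilution, moving to unbleached fields. He should also load a sample that has been left diluted. Fewer runs there would support carryover of dimers from the stock.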